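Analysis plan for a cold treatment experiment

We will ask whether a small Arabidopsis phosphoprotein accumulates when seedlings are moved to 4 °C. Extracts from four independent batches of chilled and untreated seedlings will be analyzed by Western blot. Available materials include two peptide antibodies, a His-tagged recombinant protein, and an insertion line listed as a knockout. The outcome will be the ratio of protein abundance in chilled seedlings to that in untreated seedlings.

Before measuring any cold response, we will identify the band that weakens when the target is depleted, using antibodies against unrelated regions. If our two peptides overlap, we will obtain an antibody against the other end of the protein.

We will first test the insertion line by RT-PCR, since a catalogued knockout can still make full-length transcript. If the RNA is not reduced, we will substitute a verified knockdown. Equal loads of wild-type and depleted extract will then be probed with each antibody. Loading will be judged by total protein staining, because depletion can disturb housekeeping genes. Every band will be scored separately, however faint.

A strong band shared by two antibodies near the tagged protein will not qualify on that basis. Such a match can be misleading for mammalian Bcnt/Cfdp1. We cannot say whether that carries over to our plant protein, but the depletion test applies regardless. Position will be compared with untagged recombinant protein.

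If one band falls with every antibody, we will normalize it to total protein and calculate the chilled-to-untreated ratio for each batch. If none falls, we will report its identity as unresolved and withhold the ratio.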